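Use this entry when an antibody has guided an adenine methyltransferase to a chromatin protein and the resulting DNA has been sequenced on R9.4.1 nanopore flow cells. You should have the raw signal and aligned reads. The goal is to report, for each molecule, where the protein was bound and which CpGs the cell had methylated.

1. **Call CpGs with Nanopolish or nanoHiMe.** These hidden Markov model callers remain accurate beside 6mA, whereas Megalodon's all-context model loses much of its CpG accuracy there, despite reporting both marks.
2. Treat log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated. Drop the rest, which are uncertain.
3. Call 6mA separately with nanoHiMe in roughly 50-bp windows, since narrower windows are less reliable, and match calls by read and position.
4. Check CpGs against bisulfite data inside and outside labelled domains, because this advice rests on limited evidence.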